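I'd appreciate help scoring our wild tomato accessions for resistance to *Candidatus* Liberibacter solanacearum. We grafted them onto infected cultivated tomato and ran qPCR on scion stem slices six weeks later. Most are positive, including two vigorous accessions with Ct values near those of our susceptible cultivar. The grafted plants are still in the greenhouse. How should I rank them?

Hold off ranking, because those stems may contain bacteria imported from the stock, alive or dead. Citrus scions on infected roots can have strongly positive stems yet negative leaves and noninfectious budwood. Whether tomato behaves likewise needs checking.

Assay leaves separately on several dates. Next, graft shoot tips onto healthy susceptible tomatoes and follow the recipients' own leaves. Then cut the scions back and test their regrowth. Let your susceptible cultivar, handled identically, establish the waiting times. Eliminate accessions for repeatable leaf infection or transmission resembling that cultivar's, and retain those positive only in stems.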